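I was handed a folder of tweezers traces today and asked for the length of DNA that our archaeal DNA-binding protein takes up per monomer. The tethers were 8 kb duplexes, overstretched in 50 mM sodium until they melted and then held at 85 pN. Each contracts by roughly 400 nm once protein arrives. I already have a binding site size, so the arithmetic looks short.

Nobody removed the complementary strand. If our protein ties that slack strand to the loaded one, each carries 42.5 pN and stretches less. On the bare ssDNA curve, x(85) − x(42.5) is about 0.05 nm/nt, or 400 nm over 8,000 nucleotides. That is my whole signal, so dividing it among monomers could give a meaningless number.

I need both beads on one strand, with the other digested away. I will repeat at 85 pN in the same buffer, confirm comparable occupancy, and interpret only the shortening that survives as conformational change.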